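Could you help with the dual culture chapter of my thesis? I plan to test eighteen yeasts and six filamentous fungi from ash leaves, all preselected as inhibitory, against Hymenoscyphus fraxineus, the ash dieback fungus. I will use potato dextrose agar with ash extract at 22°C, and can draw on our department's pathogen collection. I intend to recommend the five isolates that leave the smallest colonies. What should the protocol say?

Add a regrowth test before choosing your five. Most yeasts that stop this fungus from regrowing inhibit it by only about a third, like the others, and your top inhibitor may leave it fully viable. That is what you would expect if, as is probable, some yeasts merely delay growth and others break down hyphae once the colony has formed.

1. Take at least two pathogen strains from the collection. A yeast can abolish regrowth in one and largely spare another.
2. Prepare three plates per pairing, including each strain alone and beside a non-antagonistic isolate. Judge candidates against that isolate, which itself reduces growth by around 15–30%. For the filamentous set, also pair the pathogen with itself, which nearly halves growth.
3. Measure before controls reach the rim. Use diameters for yeast pairings. For filamentous pairings, average the radius toward the neighbor and the two at 45° to it. Inhibition is 100 × (C − T)/C, where C is size alone and T is size in coculture.
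4. Transfer an equal-sized plug of remaining pathogen from every plate to fresh medium. At two weeks, express its growth as a percentage of the untreated control's. Record antagonist outgrowth, which is usual with filamentous isolates when the pathogen recovers poorly.
5. Check every zero using washed, antagonist-free mycelium or a viability stain of recognizable pathogen hyphae. If cells or inhibitors traveling with the plug keep suppressing it, living fungus could pass for dead.
6. Compare the readouts strain by strain. Should confirmed killing follow inhibition, or everything regrow normally, rank on inhibition above baseline. Fast-growing Cladosporium isolates that inhibit almost completely, for example, also leave little or no regrowth.

Where the readouts disagree, divide your five places between killers and reversible inhibitors. Verify identity and safety, since some apparent killers belong to plant-pathogenic groups, and then compare the two kinds on plants.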